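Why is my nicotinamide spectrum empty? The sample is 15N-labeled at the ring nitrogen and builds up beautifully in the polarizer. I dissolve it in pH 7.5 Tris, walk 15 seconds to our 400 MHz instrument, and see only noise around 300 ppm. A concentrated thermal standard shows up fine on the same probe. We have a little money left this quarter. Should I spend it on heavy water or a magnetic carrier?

Buy neither. At neutral pH, your polarization dies within seconds at low field. Dissolve in normal water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Make sure the sample comes out at 12–13, and measure it that way, with no protective additive. Yes, the pKa is just 3.35, but lifetime improves long past that. Heavy water won't fix neutral runs, and it hurts T1 and polarization in basic ones. Not everyone gets the same outcome, so compare one alkaline shot against your current buffer.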